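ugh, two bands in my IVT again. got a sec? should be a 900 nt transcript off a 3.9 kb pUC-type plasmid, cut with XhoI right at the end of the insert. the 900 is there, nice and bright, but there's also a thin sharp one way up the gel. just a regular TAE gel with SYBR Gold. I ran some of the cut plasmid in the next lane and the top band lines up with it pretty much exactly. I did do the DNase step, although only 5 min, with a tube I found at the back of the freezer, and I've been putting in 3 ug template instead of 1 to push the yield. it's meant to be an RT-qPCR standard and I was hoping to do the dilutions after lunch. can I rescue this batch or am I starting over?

You can rescue it. A sharp band matching the cut plasmid is almost certainly leftover template, which fits with triple the DNA and five minutes of questionable DNase. It does have to go, because it will amplify in your qPCR and inflate your concentration reading.

Get a fresh tube of RNase-free DNase, ideally TURBO. Clean up the RNA if you haven't already, then treat about 10 µg in 50 µl of the supplied buffer with 2 units for 30 minutes at 37 °C. Add another 2 units, give it 15 to 30 minutes more, and purify on an RNA column. Use the column rather than heat inactivation, since heating with magnesium damages RNA. That portion will make more standard than you're likely to need.

Rerun it beside the untreated sample, heating both in formamide loading dye at 70 °C for five minutes. The top band should disappear only from the treated one. The deciding test, though, is qPCR with and without RT on a couple of middle dilutions. Aim for a gap of at least 10 cycles, meaning DNA contributes roughly 0.1% of the signal or less. Some late signal without RT is normal, and a water control will show whether it comes from your reagents. If the gap is smaller, repeat the DNase or extract with acid phenol and chloroform. I'd only start over if the RNA degrades, and then with 1 µg template.

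The rescue takes about 90 minutes plus the gel, so this afternoon is realistic. Measure the concentration again after cleanup, preferably by Qubit RNA assay. At 900 nt, 1 ng is about 2 billion copies. Dilute in low-bind tubes with 10 to 50 ng/µl carrier tRNA, away from where you set up qPCR, and freeze single-use aliquots at −80 °C while the no-RT check runs.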